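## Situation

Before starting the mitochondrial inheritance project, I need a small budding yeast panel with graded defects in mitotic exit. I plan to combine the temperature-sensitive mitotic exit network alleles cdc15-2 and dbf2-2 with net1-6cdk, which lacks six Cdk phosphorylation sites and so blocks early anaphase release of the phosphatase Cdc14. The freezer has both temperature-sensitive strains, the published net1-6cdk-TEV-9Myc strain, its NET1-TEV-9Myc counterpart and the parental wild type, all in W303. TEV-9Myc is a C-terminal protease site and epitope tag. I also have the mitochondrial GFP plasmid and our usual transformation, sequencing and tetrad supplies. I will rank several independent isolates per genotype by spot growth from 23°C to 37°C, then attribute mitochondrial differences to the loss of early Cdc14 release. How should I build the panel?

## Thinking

The quickest route would be to cross the published net1-6cdk strain to each temperature-sensitive strain, so let's see whether that would support your attribution. Background differences seem unlikely to matter much, since everything is W303 and you are using independent isolates. The double mutants could be very sick, but germinating at 23°C and following tetrad segregation will reveal that, and stronger defects are partly the point.

What gives me pause is that the cross brings in two changes, the phosphosite mutations and the C-terminal tag. Net1 holds Cdc14 in the nucleolus, and there is experimental evidence, though limited, that weakening Net1 can bypass mitotic exit network defects. If the tag loosens that hold even slightly, it could suppress cdc15-2 or dbf2-2, opposing the very effect you want from net1-6cdk. A tag that looks harmless in an otherwise normal cell could matter a great deal at a semipermissive temperature. I cannot say that this one does, but it is a credible risk.

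Doesn't the NET1-TEV-9Myc counterpart take care of it? It would let you detect a tag effect and compare the mutations within a tagged background. But if the tag lets Cdc14 leak out, both strains could be compromised, flattening your graded series and undermining the claim that early release is absent. Independent isolates would all reproduce that faithfully. Fortunately, the phosphosites lie toward the N-terminus, far from the tag, so separating them takes only a routine transformation.

I would first restore the native NET1 stop codon and downstream sequence in the net1-6cdk strain, sequencing to confirm that all six substitutions remain. Then cross that untagged allele to cdc15-2 and dbf2-2, dissect at 23°C, and recover wild type, single mutants and doubles as siblings. Rank them by spot growth as planned and introduce the mitochondrial GFP plasmid. I am fairly sure the extra couple of weeks is worthwhile, so build the whole panel with untagged Net1.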